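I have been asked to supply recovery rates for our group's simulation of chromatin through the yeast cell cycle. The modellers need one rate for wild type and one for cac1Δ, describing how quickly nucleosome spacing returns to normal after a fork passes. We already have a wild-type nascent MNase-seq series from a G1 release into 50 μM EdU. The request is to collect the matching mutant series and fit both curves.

Those rates must describe unstressed replication. That EdU dose can trigger the checkpoint and badly disrupt S phase in cac1Δ, so I could end up fitting label stress. Shifting the time axis would not remove it. I need new, density-labelled series for both strains.

I will grow them uniformly heavy in ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate, then apply alpha factor for 90 minutes in heavy medium and 60 in light. After release into light medium at 23°C without EdU, I will fix samples across roughly 33 to 80 minutes. MNase-digested, purified DNA goes onto CsCl gradients (1.4 g per gram of Tris-EDTA), and I will sequence replicated heavy-light and unreplicated heavy-heavy fractions.

Provided reads spread similarly from origins, I can fit the spacing difference between fractions against age: the one-sided distance holding half the reads around isolated origins, divided by 1.6 kb/min.

Wild type largely recovers before my five-minute detection limit, so its fastest kinetics still need our EdU data. Since the mutant's sensitivity is only qualitatively documented, I will check progression and checkpoint activation with and without EdU.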